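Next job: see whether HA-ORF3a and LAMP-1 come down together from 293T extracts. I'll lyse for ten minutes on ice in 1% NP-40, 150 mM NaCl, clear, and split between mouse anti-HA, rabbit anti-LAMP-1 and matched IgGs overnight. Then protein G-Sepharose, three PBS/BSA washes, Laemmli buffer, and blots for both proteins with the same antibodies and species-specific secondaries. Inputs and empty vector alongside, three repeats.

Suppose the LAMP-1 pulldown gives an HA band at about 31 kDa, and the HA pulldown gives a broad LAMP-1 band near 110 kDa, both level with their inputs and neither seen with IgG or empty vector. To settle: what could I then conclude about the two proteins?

Let's follow these two membrane proteins through the tube. NP-40 dissolves their membranes, but it also puts them into mixed micelles, and a short, cold lysis can leave small membrane patches that survive clearing. Two lysosomal neighbours could then come down together without touching, and IgG controls wouldn't reveal it. To explain both bands, though, a fair amount of membrane would have to survive overnight in a large excess of detergent. LAMP-1 normally dissolves readily in 1% NP-40, so we keep this as a limit on interpretation, not the likeliest explanation.

Next come the washes. The salt is mild and BSA reduces sticking, but PBS strips away detergent, exposing hydrophobic helices that can clump. Could that create the association? By then we have removed most of the unbound lysate, so there is little free partner left to capture. General precipitation onto beads should also show in the IgG lanes. These washes may preserve weak contacts, but they are unlikely to manufacture both bands.

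Finally, Laemmli buffer releases antibody chains, BSA and perhaps some protein G. Light chain at about 25 kDa and leached protein G could be confused with ORF3a, but both would also appear in the empty-vector LAMP-1 pulldown. Our key lanes are blotted with the opposite species' antibody, and a broad 110 kDa band matching the input fits glycosylated LAMP-1.

So we can conclude that HA-ORF3a and endogenous LAMP-1 associate in these extracts, as shown by reciprocal co-immunoprecipitation. We haven't shown direct binding, association before lysis, or that it happens at lower ORF3a levels. To strengthen the claim, we could keep 0.1% NP-40 in the washes and blot for another lysosomal membrane protein such as LAMP-2, whose absence would argue against shared membrane patches.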